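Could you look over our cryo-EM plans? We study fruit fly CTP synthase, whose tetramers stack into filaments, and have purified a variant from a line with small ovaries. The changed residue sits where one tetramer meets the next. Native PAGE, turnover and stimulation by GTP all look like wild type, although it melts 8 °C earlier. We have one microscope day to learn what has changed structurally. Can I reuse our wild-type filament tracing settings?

I would set up single-particle picking for free tetramers first. A changed contact residue and a lower melting temperature say more about what may reach the grid than your normal assays do. Tetramers can turn over and respond to GTP without stacking, and a gel band does not show that long filaments survive freezing. A tracer could skip nearly all your protein.

Measure the tetramer's longest axis in the wild-type model and blob-pick at that size. Use a box 1.5–2 times as wide, so a 110 Å particle would need about 165–220 Å. Add a larger pick for pairs of tetramers, and leave helical symmetry off.

Freeze wild type at the same concentration, with the same buffer and nucleotides. Spend the morning on raw micrographs and reference-free 2D classes, and bring in your tracer only if the variant shows filaments. Screen each nucleotide mixture separately, after checking that the protein stays soluble in it.

The evidence behind this precaution is thin and comes from another enzyme, so your variant may still stack. If only wild type does, a concentration series can help separate weak association from grid damage.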